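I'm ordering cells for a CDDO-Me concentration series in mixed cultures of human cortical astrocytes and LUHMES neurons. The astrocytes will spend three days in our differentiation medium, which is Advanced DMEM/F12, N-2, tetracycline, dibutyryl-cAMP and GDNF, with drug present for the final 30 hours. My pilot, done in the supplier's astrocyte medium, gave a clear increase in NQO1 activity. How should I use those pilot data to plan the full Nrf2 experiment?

Hold off on the large order, because your pilot effect may disappear entirely. Your differentiation medium can raise astrocytic Nrf2 activity so far that CDDO-Me gives about 1-fold over vehicle, or slightly less. Matched controls conceal this because they rise too. Test the medium first.

1. Plate astrocytes alone at the density you will use with neurons. Keep them for three days in the supplier's medium, your differentiation medium or Neurobasal with B-27. Add standard DMEM/F12 with N-2 if you have room, although drug responsiveness in it is uncertain.

2. Apply vehicle or 10 nM CDDO-Me for the last 30 hours. Measure NQO1, diluting the strongest lysates to check linearity.

3. Calculate B as vehicle activity in each medium divided by vehicle activity in the supplier's medium. Calculate F as treated divided by vehicle within each medium. With a fixed ceiling, F is roughly the supplier-medium F divided by B. High B with F near 1 suggests saturation.

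4. Confirm that Nrf2 siRNA removes any baseline rise and non-targeting siRNA does not, since NQO1 has other regulators.

5. If you find saturation, replace the basal medium. This is the step that matters most. The rise does not need neurons, cAMP or GDNF, and neither tetracycline nor N-2 appears responsible. The active ingredient is unknown.

6. Take a medium with B near 1 and preserved F into a small co-culture pilot. Verify that the LUHMES cells differentiate and that the drug still induces NQO1. Use that effect and its variance to size your order.

Neurobasal with B-27 is the best first choice, but its support is thin and applies to astrocytes alone with 20 mM added KCl. Record whether you include the KCl, and do not skip the co-culture check. Your supplier's astrocytes may also behave differently, which the first plate will reveal.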